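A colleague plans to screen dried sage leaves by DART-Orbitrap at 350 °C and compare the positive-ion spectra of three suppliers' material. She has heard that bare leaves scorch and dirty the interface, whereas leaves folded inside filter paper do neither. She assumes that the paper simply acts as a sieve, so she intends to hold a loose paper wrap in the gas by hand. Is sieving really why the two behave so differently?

She has the effect right. Bare dried leaf at 350 °C suffers heat damage and sheds particles into the interface, and a folded filter-paper cone prevents both visible damage and visible contamination. Her explanation is less settled. The paper probably does catch particles, as well as spreading heat, but gentler gas flow or steadier mounting could also account for the benefit. She should therefore keep the whole arrangement that works, including the clamp and holder.

That means folding a 7 cm disc of 80 g/m² filter paper in half twice, putting 10 mg of sage in the tip and clamping it shut. Most ions will have lower signal-to-noise than with bare leaf, by up to about two-thirds, but the leaf will still give detectable ions.

The plan can go ahead with the loose wrap replaced by this cone, mounted with its tip on the gas axis. She should run each supplier's leaf for 30 seconds at 350 °C with a 50 V grid, bracket it with empty cones, and inspect leaf and interface before loading the next.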